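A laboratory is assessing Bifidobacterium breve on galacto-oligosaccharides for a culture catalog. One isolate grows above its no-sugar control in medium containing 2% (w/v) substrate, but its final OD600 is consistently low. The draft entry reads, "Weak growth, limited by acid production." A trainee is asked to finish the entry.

**1. Does the reading justify "weak"?**

It does not. More oligosaccharide can give less biomass, and a culture on 2% may reach little more than half its best yield. Evidence for such declines is limited, so this isolate needs its own test.

**2. What should the trainee do?**

She should test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% with equal inocula and medium strength, alongside no-sugar and lactose controls. Biological triplicate curves should run for about 72 hours to capture any second growth phase. She then plots blank-corrected final OD against concentration, confirms the peak in a separate run and calculates the shortfall as 1 − (OD at 2% / peak OD). The entry should give both readings, their concentrations and any revised grade.

**3. Would a decline confirm the acid explanation?**

It would not, because a simple acid ceiling predicts level yields as sugar rises. To investigate, she should measure starting and final pH and leftover sugar, run a parallel lactose series and try another supplier. Acidity, osmotic effects and impurities all remain possible.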